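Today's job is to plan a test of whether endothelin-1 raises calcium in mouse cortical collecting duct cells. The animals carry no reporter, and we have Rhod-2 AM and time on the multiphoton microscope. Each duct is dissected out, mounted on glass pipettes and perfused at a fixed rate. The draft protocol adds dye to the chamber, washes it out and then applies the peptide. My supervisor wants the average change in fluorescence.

Will the dye reach the right cells? That is a real concern in the living kidney, where Rhod-2 AM placed under the capsule stains proximal tubules and largely misses collecting ducts, even when anion transport is inhibited. Poor access is the likely reason, and the remedy there is micropuncture into a tubule or the interstitium. Our ducts, however, are dissected out and sit directly in the loading solution. Isolated ducts take up dye efficiently, so I will keep the draft protocol.

I will load in the chamber, wash, allow about 30 minutes for de-esterification and look for even cytoplasmic staining. Then I will record matching periods before and after endothelin-1 or vehicle. The perfusion rate stays fixed as planned, since faster flow can itself raise calcium. For each cell I will subtract background and divide by resting fluorescence to obtain F/F₀. ATP at the end will show whether quiet cells were able to respond. My supervisor will get the change in mean F/F₀ relative to vehicle, averaged within each mouse.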